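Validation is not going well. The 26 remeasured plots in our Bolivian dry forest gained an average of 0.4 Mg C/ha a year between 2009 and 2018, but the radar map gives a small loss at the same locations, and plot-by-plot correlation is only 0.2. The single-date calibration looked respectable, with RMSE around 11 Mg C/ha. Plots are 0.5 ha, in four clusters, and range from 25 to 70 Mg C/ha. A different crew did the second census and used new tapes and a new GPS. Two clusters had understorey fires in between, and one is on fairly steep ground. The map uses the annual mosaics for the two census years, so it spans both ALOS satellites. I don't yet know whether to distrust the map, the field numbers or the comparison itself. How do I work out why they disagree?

Distrust the comparison first, because it probably cannot detect a change this small. Your plots gained about 3.6 Mg C/ha in nine years, against a single-date error of 11. Differencing two maps gives an error of up to about 16 per plot, less where errors persist between dates, so a low correlation is expected even if both datasets are sound. With only four clusters, the mean is also poorly constrained, and your densest plots are near L-band saturation.

Start by plotting radar change minus field change, grouped by cluster, then work through these causes.

- A similar shortfall in all clusters suggests a sensor or moisture offset, my best bet for the apparent loss. A few tenths of a dB could do it. Check acquisition dates and compare 2007 to 2010 with 2015 to 2018 over undisturbed forest. If there is a step between satellites, remove it, remembering that this can also remove real growth.
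- A mismatch in the burned clusters suggests real damage. Check that dead trees were deducted and none were recorded as alive, then compare results without those clusters.
- Odd tree records implicate the census. Look for shifted measurement heights, implausible increments, large supposed recruits and inconsistent treatment of multiple stems. Use the same allometry for both dates. New tapes matter little unless diameter and circumference were confused.
- Scatter on the steep ground or near edges suggests geometry. A plot covers only about eight 25 m pixels, so use one verified outline for both dates, check image alignment and see whether a one-pixel shift changes the result.

If the tree records look suspect, remeasure two plots per cluster, including their corners. If they are clean, trust the field gain for those plots and rebuild the map from multi-year averages. If the wider change map shows stripes along satellite paths, difference every early and late year pair and downweight years where their paths are local outliers, since plain averaging only dilutes a bad pass. Should the difference remain within its uncertainty, report that the map cannot resolve growth this slow, and validate it on sites with large known losses.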